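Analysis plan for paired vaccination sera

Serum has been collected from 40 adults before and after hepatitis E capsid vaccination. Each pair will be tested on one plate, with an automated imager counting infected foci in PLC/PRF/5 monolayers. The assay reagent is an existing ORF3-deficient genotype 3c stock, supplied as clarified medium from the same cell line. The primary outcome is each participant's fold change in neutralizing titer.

The usual approach would treat ORF3-deficient virus as naked and use it as supplied. That fails because PLC/PRF/5 cells shed the mutant in roughly wild-type quantities, still quasi-enveloped. With the capsid hidden, both visits could read negative and real responses would be missed. We will therefore strip the stock before testing any pair.

1. We will combine nine volumes of stock with one volume of 10% (w/v) sodium deoxycholate in water and incubate for 2 hours at 37°C, alongside a mock-treated portion.
2. We will recover the virus retained by a 50 kDa polyethersulfone ultrafilter after 10 minutes at about 3,300 × g. Virus-free medium will be processed identically, and any toxicity to the monolayers will prompt buffer exchanges.
3. Both preparations will be run on 10–60% iodixanol gradients at 255,000 × g for 4 hours at 4°C, with viral RNA measured in every fraction. We expect the peak to move from about 1.17 to 1.24 g/mL, and will judge stripping by the shift.
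4. Doses will be set in focus-forming units after treatment, since the mutant needs roughly five times as many genomes per focus as wild type.
5. Known positive and negative sera will be tested against both preparations, because evidence for shielding rests on one strain and a few animal sera. Treated virus must show dose-dependent neutralization by the positive serum. Infection scattered throughout that series will halt testing while we check for residual envelope.
6. We will pilot about 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C, then fix the conditions for all pairs.
7. Neutralization will be calculated as 100 × (1 − test foci/control foci). Each titer will be the reciprocal dilution giving 50%, and fold change will be the later titer divided by the earlier. Values outside the dilution range will be reported as bounds.

Our conclusions will concern anti-capsid activity and will not claim protection against circulating enveloped virus.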